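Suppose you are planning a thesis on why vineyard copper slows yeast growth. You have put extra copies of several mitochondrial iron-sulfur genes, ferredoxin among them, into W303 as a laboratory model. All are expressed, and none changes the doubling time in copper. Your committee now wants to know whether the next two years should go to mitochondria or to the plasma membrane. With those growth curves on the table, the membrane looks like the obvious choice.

Before you commit two years, ask whether those cells could have shown you a benefit. More of a protein helps only when its activity limits growth. W303 has vigorous mitochondria, and extra ferredoxin does nothing detectable for it in copper. BY4741 has a faulty respiratory regulator, Hap1, and there the same protein can roughly double the growth rate under copper. Give it good HAP1 and the advantage fades. We suspect reserve capacity, but that is unproven, and the example involves just one protein and one metal.

So test it. Put your constructs and empty vector into both strains, find a dose for each that slows growth without stopping it, and compare ln(2)/doubling time over three independent experiments. Then approach W303 from the other direction, giving it a weakened ferredoxin allele and barely inhibitory copper. Added sensitivity can reveal what extra copies missed.

Would a still sicker host be better? Not one lacking antioxidant enzymes, where extra ferredoxin can be useless or harmful.

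If either test is positive, keep mitochondria in the thesis and measure cluster damage directly.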